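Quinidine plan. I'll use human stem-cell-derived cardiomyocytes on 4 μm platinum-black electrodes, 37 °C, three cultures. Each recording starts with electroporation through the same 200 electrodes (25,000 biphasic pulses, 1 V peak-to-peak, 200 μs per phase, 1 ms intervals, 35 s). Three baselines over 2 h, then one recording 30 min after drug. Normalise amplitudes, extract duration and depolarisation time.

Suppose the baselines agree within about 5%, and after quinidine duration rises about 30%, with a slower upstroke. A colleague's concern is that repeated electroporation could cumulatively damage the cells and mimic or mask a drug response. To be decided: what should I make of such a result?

Let's follow the voltage from the membrane to the final number. First we open pores over a 4 μm electrode, which lets ions leak as well as letting the signal out. Persistent leak could depolarise the cell, inactivate sodium channels and slow the upstroke, so your colleague's mechanism is reasonable. However, the patch is small, the biphasic pulses and platinum black limit electrode chemistry, and pores generally reseal over seconds to minutes. Three rounds have changed our readings by only about 5%. Damage would need to produce a sixfold larger change on the fourth round, just when we add drug, which is unlikely.

Next the signal passes through the pores, and some escapes through the seal to the bath. We therefore record only a fraction of the true voltage, and that fraction shrinks as the pores close. Normalising removes this scale factor while preserving timing. It cannot remove filtering by the junction, which matters more for the upstroke than for the duration. But we use the same electrodes and pulses each time, and the baselines show that we recover similar waveforms whenever we reopen the cells. Comparing matched electrodes at the same delay after pulsing keeps that comparison fair.

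We should take the result as a quinidine response. Block of hERG potassium channels explains the roughly 30% prolongation, and sodium channel block explains the slower upstroke, which we report as a relative change in depolarisation time. Cumulative electroporation damage is unlikely to have created or substantially hidden either effect.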